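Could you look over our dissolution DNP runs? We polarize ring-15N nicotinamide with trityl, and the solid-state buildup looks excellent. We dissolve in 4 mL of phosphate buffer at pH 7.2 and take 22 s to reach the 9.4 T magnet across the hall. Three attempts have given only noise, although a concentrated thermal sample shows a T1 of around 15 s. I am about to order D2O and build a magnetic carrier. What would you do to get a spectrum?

In neutral water, this ring nitrogen relaxes much faster at low field than it does in your spectrometer. The low-field T1 is indirectly estimated at 2–3 s, so exp(−t/T1) leaves less than a thousandth after your walk. Proton exchange is the suspected cause, though it is unproven.

The change that matters is to transfer in ordinary water at pH 12–13. The pKa of 3.35 is misleading, because the lifetime goes on rising even beyond pH 9. Hold off on your purchases. Neither D2O nor a carrier rescues a neutral sample, and in base D2O lowers both T1 and polarization. At high pH you need no carrier or protective additive.

1. Make the dissolution medium from H2O, 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13.
2. Leave base out of the concentrate, where it would have time to hydrolyze nicotinamide to nicotinate. Hydrolysis takes tens of minutes even in hot base, so the transfer itself costs little.
3. Do a practice dissolution and verify that the collected liquid is at pH 12–13.
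4. Acquire without neutralizing. If you later need neutral pH, mix in pretitrated acid thoroughly at the magnet and acquire at once, accepting a heavy loss.
5. Look near 300 ppm, using small pulses of angle α at intervals TR. Correct the fitted decay with 1/T1 = 1/T1obs + ln(cos α)/TR, and expect roughly 30 s.
6. When integrating the thermal reference, include the nicotinate that forms during averaging, about 1.8 ppm upfield.

If the peak is still missing, measure the pH before changing anything else. If it decays quickly, try 8 mL of solvent.

This advice rests on few runs with one polarizer, and other labs report mixed results. Test it by repeating neutral and alkaline dissolutions with the same transfer time.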